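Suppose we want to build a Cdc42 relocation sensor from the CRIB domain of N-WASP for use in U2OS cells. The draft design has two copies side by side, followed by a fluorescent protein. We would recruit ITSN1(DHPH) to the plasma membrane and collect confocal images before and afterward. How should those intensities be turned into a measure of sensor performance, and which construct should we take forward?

The side-by-side CRIBs are what a sensor specialist would notice. With the related WASp domain in HeLa cells expressing a recruitable activator, that layout is on the membrane before stimulation. This isn't established for N-WASP or U2OS cells, so the comparison must allow for it.

Let the membrane-bound fraction of sensor be p at rest and q after activation. With total sensor and cell volume constant, cytosolic intensity is proportional to 1 − p before and 1 − q after. Therefore:

Depletion = 100 × (1 − after/before) = 100 × (q − p)/(1 − p).

Only new binding enters the numerator. Sensor that is already bound contributes no movement, and depletion alone cannot reveal how much there was. We thus need both a resting image and a response measurement.

1. Build one CRIB fused to dimericTomato as the leading candidate. For WASp, this partly prevents resting binding and roughly doubles the single domain's response. Also build a sandwich, with the fluorescent protein between two CRIBs, since N-WASP improves in either format. Include a plain single domain as the reference.

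2. Image the draft tandem at rest, with and without the activator construct. A rim seen only with the activator suggests real Cdc42 activity.

3. If a rim persists without it, mutate both domains to abolish Cdc42 binding. A remaining rim means off-target binding, so discard that design. A vanished rim points to Cdc42 or a related GTPase. A tandem with a GTPase-dependent rim stays in contention if it responds well to Cdc42 activation and not to Rac activation.

4. Image each candidate before and about five minutes after adding 100 nM rapamycin. Use a membrane marker to exclude shape changes, which the derivation assumes are absent.

5. Subtract background, since an offset distorts the ratio, and calculate depletion.

6. Take forward the remaining design with the largest reproducible depletion.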